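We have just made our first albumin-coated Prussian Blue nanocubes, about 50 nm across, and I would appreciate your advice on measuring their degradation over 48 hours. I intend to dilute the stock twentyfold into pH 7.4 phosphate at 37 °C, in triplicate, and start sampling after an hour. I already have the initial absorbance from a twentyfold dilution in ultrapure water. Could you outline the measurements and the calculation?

Add a reading of each tube as soon as the cubes meet the phosphate, preferably within 60 seconds, and make that your initial absorbance. The pH jump alone shifts the maximum from a little above 700 nm to around 685 nm and takes roughly a fifth off its height. It happens in seconds, is reversible, and destroys nothing. With your water value, cubes that were 90% intact would seem only about 72% intact.

Warm the phosphate beforehand and use some as the blank. For each replicate, mix 150 µL of stock with 2.85 mL of buffer and measure at once at the buffer peak. Keep that wavelength for all 48 hours, checking the pH as you go. Percent intact is estimated as 100 times the later blank-corrected reading divided by that tube's first one.

To test reversibility in your batch, bring a freshly mixed spare aliquot back to the stock's pH and allow for the added volume. The original spectrum should return, and a shortfall suggests real loss. Avoid ending near pH 5, where albumin-coated particles clump and scatter light. Keep the water dilution purely as a stability control.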